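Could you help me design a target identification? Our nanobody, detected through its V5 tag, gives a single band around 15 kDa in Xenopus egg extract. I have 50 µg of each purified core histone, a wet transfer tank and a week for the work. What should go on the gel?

All your candidates have natural partners, so be careful about offering them only in isolation. Binding often depends on structure around the obvious piece. Two-hybrid screens, for instance, can miss real interactions when a protein is cloned without its membrane anchor. For you, omitting the partner histone could blank every lane and wrongly suggest an unrelated protein.

Even a solitary western band can come from a nanobody that binds only the H2A–H2B dimer, probably reassembled on the membrane.

Load extract, the four singles, H2A plus H2B, H3 plus H4, and all four together. Use 0.5–1 µg of each throughout, and keep partners' single lanes apart to avoid spillover. If a pair alone reacts, verify it with an overlay of soluble partner on each blotted histone, followed by ELISA of subunits against complexes.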